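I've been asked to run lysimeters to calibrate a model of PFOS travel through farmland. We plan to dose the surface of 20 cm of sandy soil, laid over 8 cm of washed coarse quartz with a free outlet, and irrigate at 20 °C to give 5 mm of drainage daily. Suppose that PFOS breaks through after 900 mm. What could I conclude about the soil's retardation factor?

I'd be assigning the whole delay to one material when the solute crosses two. The second is only there as a support, but supports have surfaces, and enough weak contacts can rival the interaction under study. I'm reminded of beads bearing lead-binding DNA: in dilute buffer they hold lead even with the wrong DNA attached, so the designed sequence gets undeserved credit.

My soil would get the undeserved credit here, for time that PFOS spent in the quartz. I'd fit too large a retardation factor, and the model would predict too late an arrival at the water table.

How much too large? Drained sand holds PFOS at its air-water interfaces, at a cost of around 65 mm of drainage per centimetre. Eight centimetres gives 520 mm, over half the supposed delay. Since that could be wrong severalfold, I can't simply subtract it, and 900 mm would give only an upper limit for the soil.

I'll ask for stainless mesh on a perforated plate, which ought to remove the extra lag. Failing that, I'll size a gravel layer to under a tenth of planned drainage. I'll run PFOS and bromide through the base alone, unsaturated, at 5 mm daily, and extract any underlayer with its pore water on dismantling.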